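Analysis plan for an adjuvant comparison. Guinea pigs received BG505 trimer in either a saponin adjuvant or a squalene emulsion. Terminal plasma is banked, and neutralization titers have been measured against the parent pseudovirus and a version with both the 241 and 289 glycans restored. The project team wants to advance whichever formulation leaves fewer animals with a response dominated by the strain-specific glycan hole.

**Endpoint.** An animal will count as provisionally hole-directed when it loses activity against S241N while largely retaining it against C3/V4 mutants. The existing double knock-in cannot supply this count. Its P291S change blocks C3/V4 antibodies as well, so an adjuvant favoring those could be wrongly rejected. Evidence on how often this happens is sparse, and we will tabulate disagreements between the two scorings.

**Assays.** We will compare the parent with S241N, P291S and T465N singly, removals of glycans 339, 363 and 392, and alterations at 357–360 and 396. Hole-specific and broadly neutralizing antibodies will serve as controls. Loss means that 100 × mutant ID50 / parent ID50 is under 50%, with a lower limit for nearly twofold replicate variation.

**Other categories.** Losses at 357–360 or 396 will be coded "C3-region." We will refine this to C3/V4 given 339/392 dependence and S241N tolerance, or tentatively to C3/465 given T465N loss and tolerance of the other knock-ins. T465N is not a validated discriminator. Mixed responses will be scored by component, and P291S-only losses left unresolved.

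**Decision.** Arms will be ranked after footprinting, because S241N can also block fusion-peptide antibodies.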